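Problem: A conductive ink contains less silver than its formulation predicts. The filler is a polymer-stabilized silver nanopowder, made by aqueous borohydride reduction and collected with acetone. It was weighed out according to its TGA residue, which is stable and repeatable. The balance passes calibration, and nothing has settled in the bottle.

Possible cause: Part of the residue is sodium borate. This by-product of the reductant can precipitate in acetone, persist through many mixed-solvent washes, and remain after the polymer burns. Even a repeatable residue sets only an upper limit on silver.

Remedy: Measure the filler's silver fraction by nitric acid digestion and plasma emission spectroscopy. Reformulate using powder mass = required silver mass / measured fraction. Apply no fixed correction, because salt content may differ between batches. To eliminate the salt, ultrafilter with plain water and reassay.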